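It seems obvious to a photochemist that a salty solution will make a charged dye aggregate, as some must to produce hydrogen. Concentrated ascorbate, supplied to donate electrons, can instead dissolve the dye and inactivate it, probably by replacing the counterions that bind it together.

Ammonium acetate, the usual medium for watching proteins by mass spectrometry, is similarly deceptive. It slows enzymatic assembly of iron-sulfur clusters, possibly by competing for iron or an enzyme site. Each ingredient is chosen for one service, but is abundant enough to do other chemistry too.

**Worked case**

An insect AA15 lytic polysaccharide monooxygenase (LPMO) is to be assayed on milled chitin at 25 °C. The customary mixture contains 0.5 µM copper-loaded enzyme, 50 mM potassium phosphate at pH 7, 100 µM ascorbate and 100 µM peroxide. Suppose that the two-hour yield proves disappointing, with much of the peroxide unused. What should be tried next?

Look first at whatever is most concentrated and least often changed, since weak interactions accumulate there. Here that is phosphate, rather than ascorbate, at a hundred thousand times the enzyme concentration. If it interferes as the donor and acetate do, a capable enzyme could be discarded as feeble. Some LPMOs are barely affected, so this needs testing.

In others, phosphate makes copper reduction about ten times slower and speeds inactivation during peroxide-driven turnover. The former diminishes yield only when re-reduction cannot keep pace, so the two faults must be separated. Repeat the reaction beside one in MOPS at pH 7, sampling from the first seconds to compare initial rates. Add fresh enzyme at the plateau, where a restart would indicate inactivation. Finally, lower ascorbate and chitin separately. If reduction is limiting, phosphate should fall further behind MOPS.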